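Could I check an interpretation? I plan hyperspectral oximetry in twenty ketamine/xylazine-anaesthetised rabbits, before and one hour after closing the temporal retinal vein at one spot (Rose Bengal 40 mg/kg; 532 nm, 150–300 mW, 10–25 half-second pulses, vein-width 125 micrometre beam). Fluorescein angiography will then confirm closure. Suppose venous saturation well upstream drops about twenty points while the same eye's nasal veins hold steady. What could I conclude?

In the rabbit, artery and vein run close together along the medullary ray, so my first thought is whether the laser could close the artery too. With Rose Bengal circulating, any illuminated vessel can thrombose. But your beam is only as wide as the vein and aimed at one spot, so direct arterial closure is unlikely, and your angiogram will show arterial filling anyway. Measuring well upstream also keeps you clear of the burn.

The steady nasal veins are persuasive. They share the anaesthetic, the systemic oxygenation and the circulating dye, so a general drift should have moved them too. Twenty points is also large against the few points of scatter I would roughly expect from repeat measurements.

So if the drop is consistent across rabbits and closure is confirmed, you can conclude that the occlusion causes acute, local venous desaturation. The natural explanation is that slowed blood gives up more of its oxygen in transit. I would report each rabbit's temporal change minus its nasal change, with a confidence interval.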